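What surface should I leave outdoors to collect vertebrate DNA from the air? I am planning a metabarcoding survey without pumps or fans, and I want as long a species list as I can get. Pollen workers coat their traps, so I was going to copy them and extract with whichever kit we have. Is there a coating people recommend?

Skip the coating. Hang dry sterile cotton gauze for two days, then extract it whole with DNeasy Blood & Tissue, lysing for one hour without bead beating. Expect around twice as many taxa as from paraffin gauze, possibly because paraffin hampers extraction or PCR. The kit matters just as much, since cotton can lose most of its lead with another one. Avoid adhesive plate seals, whose multiple off-target bands tend to persist across kits and primers. This advice has had little testing across habitats, so compare equal-sized collectors at your site, allocating kits at random.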